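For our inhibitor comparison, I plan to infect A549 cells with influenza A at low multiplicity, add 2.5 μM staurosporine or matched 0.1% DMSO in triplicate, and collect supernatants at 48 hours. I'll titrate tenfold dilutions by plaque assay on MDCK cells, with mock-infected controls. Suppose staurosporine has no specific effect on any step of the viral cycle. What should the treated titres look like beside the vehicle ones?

Let's start with what produces our titre. At low multiplicity, and with trypsin supporting spread, the virus needs several rounds of replication in living cells. Our vehicle wells can supply those cells over the 48 hours, so we need to ask whether the treated wells can too.

Staurosporine inhibits many kinases at nanomolar concentrations and is a standard inducer of apoptosis at around 1 μM. At 2.5 μM, we expect A549 cells to shrink within hours and most to be dead or dying within roughly a day. The first infected cells may release some virus, but later rounds lose their hosts. Even a modest loss per round would compound, and here we expect to lose most of the culture.

We also carry drug into the plaque assay. The first tenfold dilution contains 250 nM and the next 25 nM, which could harm MDCK cells. That matters if we must count the least diluted samples, but it is secondary to losing the producer cells.

So we should expect treated titres far below vehicle, roughly by several logs and possibly below detection, even with no specific antiviral action. Mock supernatants giving no plaques would not reveal the cause. We should measure viability in uninfected, drug-treated A549 cells at 48 hours, then compare yields only at doses that spare them. A single-cycle infection of about eight hours, with its own viability check, would also help.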